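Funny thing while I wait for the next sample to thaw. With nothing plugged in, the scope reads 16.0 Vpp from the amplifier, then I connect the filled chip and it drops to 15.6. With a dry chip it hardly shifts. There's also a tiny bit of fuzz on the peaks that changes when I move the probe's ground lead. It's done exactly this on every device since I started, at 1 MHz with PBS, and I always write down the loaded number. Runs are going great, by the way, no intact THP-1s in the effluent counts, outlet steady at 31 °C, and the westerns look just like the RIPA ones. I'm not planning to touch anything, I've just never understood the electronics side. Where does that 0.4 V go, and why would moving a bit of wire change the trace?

The missing 0.4 V is dropped inside the amplifier, across its own output impedance. Both things you're seeing are normal, and the loaded voltage is the right one to record.

Think of the amplifier as a perfect voltage source with a small resistor in series. With only the probe attached, almost no current flows, so that resistor drops almost nothing and you see the full 16.0 V. A dry chip is just a tiny capacitor and draws very little more. Add PBS and ions carry current between the electrodes, so the voltage is shared between the internal resistor and the chip, much as a car battery sags when you turn on the headlights. Your drop is 2.5%, which, treating both as simple resistors, makes the chip's impedance about 40 times the amplifier's. With a 50 Ω output, for example, the chip would be around 2 kΩ.

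The fuzz changes because the ground lead is part of the measuring circuit. Together with the probe tip it forms a loop, which does two things:

- It acts as a small antenna, picking up changing magnetic fields from the drive cables and nearby power supplies. Moving the wire changes the loop's area and orientation, and therefore how much it collects.
- It has inductance, which combines with the probe's capacitance to resonate, typically at tens of megahertz or above. That exaggerates any fast noise, which is easiest to see at the peaks, where the trace is momentarily flat.

Fuzz that follows the ground lead like this mostly belongs to the measurement, so your cells are very unlikely to be seeing it.

As a bonus, that repeatable drop is a free check that the chip is filled and making contact. If it ever stays at 16.0 V with PBS in, look for a loose connection or air over the electrodes. With your counts, temperature and westerns as they are, carry on with the next sample.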